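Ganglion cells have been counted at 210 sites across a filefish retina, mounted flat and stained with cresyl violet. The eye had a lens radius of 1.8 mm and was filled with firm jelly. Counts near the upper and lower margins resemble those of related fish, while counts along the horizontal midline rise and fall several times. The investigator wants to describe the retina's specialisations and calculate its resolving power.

A cell is counted only if it is visible. At each site, therefore, observed density equals sD, where D is true density and s is the fraction stained well enough to recognise.

Stain must pass through any remaining vitreous, which can adhere hardest along the central meridian. Thus s may approach one peripherally yet fall to a half or a third where D is greatest. The margins look right while a continuous streak fragments. Extra sampling only measures sD more precisely.

Now take focal length f = 2.55 × lens radius in millimetres. One retinal millimetre subtends a = arctan(1/f) degrees and holds √D cells. With two cells per cycle, acuity is √D/(2a). Undercounting multiplies this by √s, here roughly 0.6 to 0.7.

Counts alone cannot separate s from D, so compare central and peripheral staining under the microscope. If the midline is faint, treat it as unmeasured and stain another retina after thorough, gentle vitreous removal. The size of the loss attributed to vitreous is inferred, and this replacement lets you check it. Report topography and acuity only from evenly stained tissue.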